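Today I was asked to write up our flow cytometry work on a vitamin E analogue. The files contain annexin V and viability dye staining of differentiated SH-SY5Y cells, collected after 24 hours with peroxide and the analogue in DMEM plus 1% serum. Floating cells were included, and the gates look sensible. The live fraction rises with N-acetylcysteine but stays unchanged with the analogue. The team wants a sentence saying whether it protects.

All I can write yet is that we detected no protection in this medium at this injury level. Low-serum DMEM can keep a rescue from appearing, and regating will not recover cells that died in the dish. I am tempted to lean on N-acetylcysteine, but it succeeds even where a medium-sensitive protectant fails.

I will request sister cultures, one in our DMEM and one transferred a day ahead to phenol red-free Neurobasal-A containing 0.4% antioxidant-free B27 and antibiotics, without serum. Peroxide will probably hit harder there, so I must find doses giving similar live fractions and check the analogue's toxicity in each. A finely spaced analogue series will then go in with peroxide for 24 hours. Pretreatment can wait.

Using live fractions within each medium, I will calculate 100 × (analogue with peroxide − peroxide alone) / (vehicle − peroxide alone), attach confidence intervals and test the analogue-by-medium interaction.

The precedent is slim, just carnosic acid in one laboratory. Running it at 5 µM beside 1 mM N-acetylcysteine will show whether the effect holds here.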